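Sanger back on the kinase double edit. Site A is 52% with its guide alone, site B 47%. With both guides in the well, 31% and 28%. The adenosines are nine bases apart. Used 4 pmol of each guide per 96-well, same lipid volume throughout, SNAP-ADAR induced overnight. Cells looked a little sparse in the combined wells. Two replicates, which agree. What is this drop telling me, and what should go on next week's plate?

Most likely 8 pmol total is too much. The guides share a limited pool of covalently bound enzyme, and the sparse wells suggest toxicity or poorer delivery with twice the oligo. Overlap is less likely, because short modified guides appear to edit and then leave.

Keep both guides and induce for a full 24 hours. Next week, plate:

- Each guide alone at 2 and 4 pmol, as baselines.
- Each at 4 pmol plus 4 pmol of benzylguanine guide against another transcript. A similar drop implicates delivery, toxicity or limiting enzyme, while editing near 50% points to overlap.
- Both at 1 and 2 pmol each, which should help if load is responsible.

Only if the loss is specific to the overlapping pair, try staggering them or one spanning guide of about 30 nucleotides, with a C mismatch and unmodified window opposite each adenosine.

Count double edits by amplicon sequencing, since Sanger can't show linkage.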